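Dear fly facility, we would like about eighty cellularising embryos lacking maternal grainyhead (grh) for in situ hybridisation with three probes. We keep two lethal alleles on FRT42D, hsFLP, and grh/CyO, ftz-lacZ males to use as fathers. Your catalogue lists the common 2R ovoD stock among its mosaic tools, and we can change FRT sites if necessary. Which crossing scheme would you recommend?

Dear colleagues,

The choice turns on what sits opposite your allele, because you would be trusting a stock built for one job to be normal in another respect. Established stocks can lack exactly what an experiment needs, and the experiment then takes the blame. In dengue research, a drug acting on host cells can fail in the standard mice yet work in normal cells, possibly because it needs the interferon signalling those mice lack.

Your counterpart to those mice is the 2R ovoD chromosome. It is lethal over grh alleles, probably because the transgene disrupts grh. You would get essentially no mothers and might decide that these clones cannot be made. Changing FRT sites will not help.

Instead, cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males. Give the larvae one to two hours at 37°C on two consecutive days, then mate non-Curly virgins to your males. Hand-pick GFP-negative embryos before fixing, since only mutant clones produce them. They will be scarce, so combine your probes.

Your ftz-lacZ marker may also go undetected without maternal grh. If well under half the embryos show stripes, do not call the rest zygotic nulls. Validate another marker or leave their genotype unassigned.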